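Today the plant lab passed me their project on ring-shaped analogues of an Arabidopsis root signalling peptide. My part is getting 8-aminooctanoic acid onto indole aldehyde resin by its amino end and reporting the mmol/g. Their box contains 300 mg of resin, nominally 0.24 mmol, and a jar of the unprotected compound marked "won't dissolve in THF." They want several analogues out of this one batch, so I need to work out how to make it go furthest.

I should condense in 3:2 acetic acid/methanol over a full 10 g of 3 Å molecular sieves, then take the sieves out and reduce. My usual trimethyl orthoformate looks more at home in acid, but would probably cost me two thirds of the loading. That figure is not firmly established, though two small test portions would show whether it holds here.

First I need 4.8 mmol of amino acid fully dissolved in 15 mL of glacial acetic acid. At that excess, protonation won't stop the reaction. It joins the resin and sieve beads in 10 mL of dry methanol for 18 hours of shaking at 37 °C.

Tomorrow I decant, chase leftover resin out with the same liquid, and add 7.2 mmol of sodium cyanoborohydride in 5 mL of dry methanol. That stirs for 18 hours at room temperature, vented in the hood for hydrogen and HCN. I'll need a cyanide waste bottle.

Then come methanol washes until no dust remains, drying, and Fmoc and trityl protection. I'll get their number by releasing Fmoc from a dry, weighed sample and reading it at 301 nm.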